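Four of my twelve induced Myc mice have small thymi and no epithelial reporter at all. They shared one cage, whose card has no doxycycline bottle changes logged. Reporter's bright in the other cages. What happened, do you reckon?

That cage almost certainly never got doxycycline, or got one bottle that was never refreshed. Four reporter-negative mice sharing a blank card, with bright reporter everywhere else, points to missed dosing, and their thymi are probably just the normal uninduced size for their age.

Ask whoever handled the water, and check the preparation log and whether the cage had an automatic water valve, which lets mice bypass the bottle. Regenotype the four from stored tissue too, because cagemates are often littermates and could all lack the rtTA driver. If the genotypes are right, missed dosing is the explanation to work with. Thymi well below those of age-matched controls would also make me look for dehydration or fighting.

Report the four separately as induction failures, on the basis of the reporter and dosing record, and analyze the other eight as induced. I wouldn't add them to the controls, since their exposure is uncertain. Check whether any control mice shared that cage as well.

Next time, flag each dox cage, make the medicated bottle its only water source, protect it from light, and have changes initialed every two to three days. Weighing bottles confirms that the mice are drinking. If changes are hard to cover reliably, 625 mg/kg dox chow replaced weekly is easier.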